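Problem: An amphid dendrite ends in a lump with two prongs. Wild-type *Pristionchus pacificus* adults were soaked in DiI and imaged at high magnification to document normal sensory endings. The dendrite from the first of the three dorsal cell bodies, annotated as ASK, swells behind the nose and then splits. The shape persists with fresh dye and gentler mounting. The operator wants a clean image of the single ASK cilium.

Locate ADL by its axon and rename the row from there. Look for the one axon that avoids the amphid commissure, meets the nerve ring laterally and sends branches dorsally and ventrally. Its cell body should be last in the trio, with ASK directly ahead and ADF first.

Likely cause: The annotation follows *Caenorhabditis elegans*, where the filled cells are ASK, ADL and ASI. Here the putative ADF fills instead of ASI, so all three borrowed names are wrong. The lump is ADF's normal periciliary compartment, roughly 14 µm behind the adult nose tip, and the prongs are its two cilia. Calibrate that distance on your own images.

Remedy: Follow the middle cell's dendrite to image ASK.

Verification: Within the row, expect *Ppa-odr-7* in the first cell, *Ppa-odr-3* in the second and DiO in the third. Do not decide by cilium count, because bundled cilia can look single and the unstained putative AWA also has two. Keep the ADF name provisional, as it depends largely on ending shape.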